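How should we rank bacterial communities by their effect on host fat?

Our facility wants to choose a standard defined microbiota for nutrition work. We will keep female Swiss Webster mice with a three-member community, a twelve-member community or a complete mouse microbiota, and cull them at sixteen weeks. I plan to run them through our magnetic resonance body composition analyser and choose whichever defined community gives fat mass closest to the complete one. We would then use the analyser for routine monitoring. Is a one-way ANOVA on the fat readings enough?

I would make the choice on dissected fat pads, and use this cohort to find out whether the analyser is suitable for monitoring.

Mice with a minimal microbiota can retain a large caecum, and your communities may differ in that respect. In germ-free mice, where it reaches about six times the normal weight, fat readings go down by a very uneven amount, up to half, after culling and caecum removal. Most likely some of the contents get classed as fat, though death and dissection might contribute. This is known for EchoMRI in young chow-fed C57BL/6J adult males, so your animals need a check: the ranking could partly reflect caecal size.

Here is how to do it.

1. Scan animals from all three groups alive, shortly before the cull.
2. At one bench, weigh each mouse, then remove its full caecum and weigh that too.
3. Send the carcass to another bench with only a number. The person there must not know its community or see its caecum. They dissect and weigh the interscapular brown, inguinal white and visceral white pads, always cutting at the same landmarks.
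4. Run your comparison on each pad in grams, with confidence intervals for the differences from the complete microbiota.
5. Look for body size differences. If you find them, begin with pad mass = intercept + community effect + slope × caecum-free body mass. Whole-body weight would bring the gut contents back into the analysis.
6. Plot live fat against combined pad weight, coloured by community. Suspect the caecum is interfering if mice with big ones give higher or noisier readings for the same pad weight, and hold off on scan-only monitoring in that case.

Don't try to rescue the readings by scanning bodies with the caecum removed, because that procedure pushes fat values up in conventional mice. Knocking caecal weight off body weight won't change the fat value at all.

Pads are only an index of adiposity, with no proof of better accuracy, but caecal contents cannot get into them. Choose the community whose pad weights best match those of the complete microbiota.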